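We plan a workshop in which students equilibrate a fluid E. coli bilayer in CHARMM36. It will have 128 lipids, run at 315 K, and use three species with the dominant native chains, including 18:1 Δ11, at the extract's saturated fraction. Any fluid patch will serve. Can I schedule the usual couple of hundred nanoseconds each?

Cutting a mixture to its main ingredients probably makes it easier to pack, and such bilayers can partly order, which takes much longer to settle. Preserving saturation, if need be with a doubly kinked lipid, and substituting Δ9 for Δ11 can counter that. Results across labs are uneven, so check against the full composition if you ever take on cold simulations.

That slow ordering needs low temperatures, however, around 277 to 285 K. At 315 K you are well into the fluid range, where a small patch relaxes quickly. Keep your native chains, book the usual time, and have students discard the initial stretch before the area levels off.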